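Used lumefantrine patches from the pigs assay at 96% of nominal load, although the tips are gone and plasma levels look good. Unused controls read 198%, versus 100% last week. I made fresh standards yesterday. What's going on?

Your new standards are almost certainly at about half their stated concentration, doubling every result. If both sets of patches were run against them, the used ones really contain 96/198, or about 48%, of the control load.

A twofold dilution or weighing slip is likeliest, so check the balance record, flask sizes and concentrations entered in the software. Next is undissolved or precipitated lumefantrine, which is practically insoluble in water and dissolves poorly in plain methanol.

The quickest check is to compare raw peak areas with last week's. Halved standard areas with unchanged controls confirm the diagnosis. If the control areas have doubled instead, look for a missed sample dilution or halved extraction volume. If neither has changed, check the calculation.

Prepare two independently weighed stocks in your validated solvent, such as acidified methanol, ensure complete dissolution and require agreement within 2%. Then rerun the retained extracts, reporting those values rather than rescaled ones. Recheck the plasma results too if they shared the suspect stock.

Having about half left is compatible with missing tips and good plasma levels, because drug can sit in the needle stubs or backing, or smear onto the patch. Shave the needles off an unused patch and assay them separately from the backing to check. For now, treat roughly 52% as the upper estimate of delivery, since some may have stayed on the skin surface.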